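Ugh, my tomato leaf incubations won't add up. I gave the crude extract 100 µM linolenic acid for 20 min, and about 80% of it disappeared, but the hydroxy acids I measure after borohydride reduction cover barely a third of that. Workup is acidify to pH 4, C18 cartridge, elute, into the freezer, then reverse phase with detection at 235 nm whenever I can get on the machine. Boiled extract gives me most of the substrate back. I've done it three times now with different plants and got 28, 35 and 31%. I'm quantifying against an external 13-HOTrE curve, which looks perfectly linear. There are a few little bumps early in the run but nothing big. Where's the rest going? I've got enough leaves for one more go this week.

My best bet is that hydroperoxide lyase and allene oxide synthase are consuming the hydroperoxide before you reduce it. Both are active in tomato leaves. Lyase gives volatile hexenals and C12 oxoacids, while the synthase gives mainly ketols. All lose the conjugated diene, so you would barely see them at 235 nm, especially after borohydride. Your consistent recoveries fit this better than decay during variable storage.

Before committing the leaves, add a little extract to about 30 µM 13-HPOTrE, made with soybean lipoxygenase if necessary. A fall in A234 that boiling abolishes confirms onward metabolism.

The other candidate is workup loss, which an external curve cannot correct. Spike 13-HOTrE into boiled extract and process it normally. If recovery is below about 80%, check the flow-through, elute again and wash any protein precipitate with methanol.

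For the last run, sample at 0, 2, 5 and 20 minutes, adding 15-HETE as internal standard when you quench. Include a parallel incubation with glutathione peroxidase (about 1 unit/mL) and 1 to 2 mM glutathione to intercept the hydroperoxide. More hydroxy acid per substrate consumed supports the diagnosis, even if the reaction slows.

Keep half of each sample unreduced, store at minus 80°C, and record 205 and 220 nm too. If the gap remains, GC-MS after methoximation, methylation and silylation should reveal ketols and C12 fragments without needing more leaves.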